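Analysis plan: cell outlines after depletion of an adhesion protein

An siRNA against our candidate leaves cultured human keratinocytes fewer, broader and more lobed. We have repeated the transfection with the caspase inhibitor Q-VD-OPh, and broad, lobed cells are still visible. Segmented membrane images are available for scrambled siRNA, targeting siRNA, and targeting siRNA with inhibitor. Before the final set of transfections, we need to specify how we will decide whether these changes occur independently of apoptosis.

We will add scrambled siRNA with inhibitor and run all four conditions together, confirming that the drug reduces cell loss. Blocking apoptosis may itself alter morphology. In fly intestinal stem cells, the inhibitor DIAP1 can cause enlargement, and larger cells are more convoluted. Whether either effect applies to our cultures is unknown, so we will measure both.

Area distributions come first. Only enlargement beyond the inhibitor-only baseline will count as evidence of an apoptosis-independent size effect. Equal enlargement in both treated groups will be called inconclusive.

We will then plot form factor (4π × area/perimeter²) against area and calculate Spearman correlations per condition, checking aspect ratio for elongation. If areas differ and shape tracks area, we will select a shared area window and verify similar sizes within it.

With independent transfections as replicates, we will compare inhibited knockdown cells against inhibitor-only cells for persistence, and against uninhibited knockdown cells for rescue. Persistence without rescue would argue against apoptosis as the main cause, leaving other death pathways open. We will also report cell counts, alternative windows and unadjusted results.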